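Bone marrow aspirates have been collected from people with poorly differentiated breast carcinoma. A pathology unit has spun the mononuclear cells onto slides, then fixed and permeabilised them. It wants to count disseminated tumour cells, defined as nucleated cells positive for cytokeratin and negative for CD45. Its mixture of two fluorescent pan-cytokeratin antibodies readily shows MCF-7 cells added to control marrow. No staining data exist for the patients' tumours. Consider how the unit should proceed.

**1. Does the MCF-7 result justify using this mixture on the patients' slides?**

No. MCF-7 is rich in cytokeratin, whereas the patients' cells may contain little. Direct conjugates can reveal as few as a tenth of such cells, because even wide isoform coverage yields too little light.

**2. What should replace it, and why?**

Stain in two layers, so that several fluorescent secondaries collect on each primary. With Fc receptors blocked, give unlabelled AE1, AE3 and CK3-6H5 30 minutes at 5 µg/mL. After three washes, give Alexa Fluor 488 anti-mouse IgG1 20 minutes at 10 µg/mL, together with DAPI and CD45-PE clone 5B1. Wash three more times. The primaries are IgG1 and 5B1 is IgG2a. Substituting HI30, another IgG1, would put marrow leukocytes in the cytokeratin channel.

**3. How can the unit tell whether it works?**

Performance in blood may not carry over to marrow. Set thresholds using a weakly expressing line, unspiked marrow and slides without cytokeratin primaries. Then add about 10, 100 and 1,000 cells to replicate samples, checking percentage recovery and linearity. Cells without cytokeratin will remain invisible.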